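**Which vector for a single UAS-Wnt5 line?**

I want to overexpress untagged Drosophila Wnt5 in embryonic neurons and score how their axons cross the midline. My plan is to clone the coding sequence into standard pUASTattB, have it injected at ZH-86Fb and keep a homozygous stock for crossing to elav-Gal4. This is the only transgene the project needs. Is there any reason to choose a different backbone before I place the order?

**Best answer**

Your plan is fine, and what settles it is which Wnt you chose.

Untagged Wg, Wnt2, Wnt4, Wnt6 and Wnt10 are the troublesome ones. In pUASTattB they can kill injected larvae or pupae that have no Gal4, presumably through a trickle of expression from the minimal promoter. Labs have had mixed outcomes with Wg, so anyone making those five should check survival for themselves. For them, or for a comparison including them, I would put every construct in pJFRC81-Insulated-GGA at ZH-86Fb.

Wnt5, like WntD, gives homozygous viable lines in exactly the vector and site you propose. Since it is your only transgene, you have no other construct's backbone to match either, and switching would just mean obtaining another plasmid.

Order a normal batch of 200 to 300 embryos and keep an eye on survival beside a harmless control. Once you have transformants, confirm that homozygotes are healthy and look at expression with and without elav-Gal4. Go ahead and clone Wnt5 into pUASTattB.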